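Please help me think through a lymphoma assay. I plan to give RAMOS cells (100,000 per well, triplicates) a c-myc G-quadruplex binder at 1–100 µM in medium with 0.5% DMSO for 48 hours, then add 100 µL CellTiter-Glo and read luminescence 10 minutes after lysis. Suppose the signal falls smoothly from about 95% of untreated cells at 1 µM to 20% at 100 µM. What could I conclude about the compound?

The obvious reading is that the compound reduces the number of viable RAMOS cells in a dose-dependent way, since CellTiter-Glo measures ATP as a proxy for living cells.

DMSO can slow lymphoma cells, so comparing against untreated wells could in principle credit the compound with a solvent effect. Here, though, DMSO is 0.5% at every dose, and the 1 µM wells still give 95% of the untreated signal. The solvent therefore costs about 5% at most, and a constant amount of it cannot produce a progressive fall to 20%.

The straightforward reading holds. The compound lowers the viability signal by about 80% at 100 µM over 48 hours, and you can fit the curve for an IC50, probably in the tens of micromolar depending on the intermediate points. ATP alone doesn't distinguish death from slowed growth or show that the c-myc quadruplex is responsible, which would be questions for follow-up work. You can report concentration-dependent inhibition of RAMOS growth or viability by the compound.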